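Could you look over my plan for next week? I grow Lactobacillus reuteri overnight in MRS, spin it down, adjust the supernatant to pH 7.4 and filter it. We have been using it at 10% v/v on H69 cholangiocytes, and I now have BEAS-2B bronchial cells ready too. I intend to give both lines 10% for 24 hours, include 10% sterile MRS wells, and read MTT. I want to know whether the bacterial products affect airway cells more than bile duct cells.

Change the dose before you plate anything. Roughly 3% plain MRS can halve the BEAS-2B signal in a day, whereas H69 needs about ten times as much. At 10%, your bronchial control would probably be so damaged that dividing by it would tell you little.

1. Mix 80 µL of pH-matched sterile MRS with 1,920 µL of cell medium to make 4%. Transfer 1 mL into 1 mL of medium six times, reaching 0.0625%.
2. Dilute the supernatant identically. Give both series to both lines, adding doses towards 40% for H69.
3. Calculate viability as 100 × (treated − blank)/(untreated − blank).
4. Find the highest broth dose that keeps each line at about 90% or better. For BEAS-2B, this may be under 1%.
5. At doses both lines tolerate, divide supernatant viability by broth viability and compare those ratios.

Plot the undivided curves as well. If they overlap, you have shown no bacterial toxicity. These tolerances rest on limited evidence, so let your own titration decide the final dose.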